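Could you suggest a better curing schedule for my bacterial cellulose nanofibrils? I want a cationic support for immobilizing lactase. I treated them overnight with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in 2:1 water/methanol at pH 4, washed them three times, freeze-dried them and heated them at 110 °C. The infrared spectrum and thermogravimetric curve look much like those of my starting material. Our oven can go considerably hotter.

Leave the oven setting alone and move the reaction to pH 8. Your silane probably stayed uncondensed in the acid and left with the washings, so extra heat would have nothing to fix.

1. Dilute 83 mL of 42 wt% methanolic silane with 333 mL water per gram of dry cellulose. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours.
2. Meanwhile, mix 33 g of 3 wt% fibrils with 133 mL methanol for half an hour.
3. Pour them together, confirm pH 8, and stir unheated for 24 hours.
4. Wash with water, freeze-dry, and cure at 110 °C for one to three hours.
5. Wash a portion with ethanol and compare it with untreated cellulose. Look for a positive zeta potential, infrared bands near 2850 and 1467 cm⁻¹, and extra mass losses near 230 and 470 °C.

Start small, because transfer between cellulose sources is not established. These signals show retention but cannot separate grafting from deposited polysiloxane. Expect some aggregates and poor redispersion, and examine the support by electron microscopy before adding lactase.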